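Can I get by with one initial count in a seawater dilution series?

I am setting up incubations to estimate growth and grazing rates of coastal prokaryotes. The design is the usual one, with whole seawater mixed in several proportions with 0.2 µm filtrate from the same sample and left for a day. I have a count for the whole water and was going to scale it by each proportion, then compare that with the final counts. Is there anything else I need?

You need a time-zero count of each mixture, because your filtrate probably contains about a tenth of the original cells. Expect roughly 9-15% with polyethersulfone. For an unknown membrane, start near 10% and allow 1-23%.

The expected starting abundance is N₀ = N × [D + (1 − D) × f], where N is the whole-water count, D its proportion and f the fraction passing. At f = 0.12, a 10% bottle starts with about twice the cells you would assume. Scaling treats those extra cells as growth, most strongly in dilute bottles, which inflates grazing too.

Those percentages are only starting estimates, so measure f for each batch as the filtrate count divided by the whole-water count. Make sure your threshold catches small, dim cells.

Calculate ln(Nₜ/N₀)/t from measured counts and regress it on D, which still represents grazer abundance. Incubate a filtrate-only bottle as well, but never subtract it as a blank. Remember that the passing cells are a different mix of taxa, so your dilute bottles start with a somewhat different community.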